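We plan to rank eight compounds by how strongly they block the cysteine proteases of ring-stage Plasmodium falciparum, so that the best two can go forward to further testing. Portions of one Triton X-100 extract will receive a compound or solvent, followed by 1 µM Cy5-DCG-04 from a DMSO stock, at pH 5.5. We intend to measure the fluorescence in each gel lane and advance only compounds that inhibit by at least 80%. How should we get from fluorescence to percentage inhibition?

The detail that matters is that standard Cy5-DCG-04 is an ethyl ester, and it is going into a Triton extract of rings. In this material it labels a number of proteins, and only a few are active cysteine proteases. The others remain labelled after preincubation with the inhibitor ALLN.

Write the signal in the solvent lane as P + B, where P comes from active proteases and B is background. A compound that blocks a fraction f of protease labelling, and leaves the background alone, gives (1 − f)P + B. The apparent inhibition is therefore

f × P / (P + B).

If B were equal to P, a perfect inhibitor would score only 50%, and all eight compounds would miss your threshold. Subtracting B helps, but a large B leaves you measuring small differences between bright signals. It follows that you should first shrink B and then exclude what remains.

To shrink it, incubate the probe for 1 h in 10 mM NaOH and 10% DMSO. For ten 100 µl reactions, 2 µl of 1 mM stock, 16 µl of water and 2 µl of 100 mM NaOH give an ample 20 µl at 100 µM. This makes labelling more specific, most likely because the ester is hydrolysed to the acid.

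To exclude the remainder, preincubate one portion of extract with 10 µM ALLN for 30 min, alongside the solvent portion and the eight compounds. Add treated probe to 1 µM and label for 1 h at room temperature and pH 5.5. Run equal protein on one SDS-PAGE gel and scan for Cy5.

Select only the bands that ALLN removes. With S as the intensity at such a band's position,

inhibition (%) = 100 × (S_solvent − S_compound) / (S_solvent − S_ALLN).

Rank the compounds, and apply the 80% threshold, using these values from the base-treated probe.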